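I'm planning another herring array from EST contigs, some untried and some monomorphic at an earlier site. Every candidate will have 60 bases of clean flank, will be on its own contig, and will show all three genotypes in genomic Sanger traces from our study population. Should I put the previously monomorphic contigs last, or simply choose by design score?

You are going back to sources that have already produced a false prediction, which matters whenever the next prediction depends on the same evidence. With EST support alone, monomorphic contigs yield about two-thirds as well as untried ones or those whose assay merely failed, probably because the same bad reads or rare haplotype suggest several SNPs at once.

Your candidates won't depend on those reads, though. Seeing both homozygotes and the heterozygote in genomic DNA establishes that each new site varies in your fish, whatever went wrong elsewhere in the alignment. Choose by design score, with no penalty for contig history.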